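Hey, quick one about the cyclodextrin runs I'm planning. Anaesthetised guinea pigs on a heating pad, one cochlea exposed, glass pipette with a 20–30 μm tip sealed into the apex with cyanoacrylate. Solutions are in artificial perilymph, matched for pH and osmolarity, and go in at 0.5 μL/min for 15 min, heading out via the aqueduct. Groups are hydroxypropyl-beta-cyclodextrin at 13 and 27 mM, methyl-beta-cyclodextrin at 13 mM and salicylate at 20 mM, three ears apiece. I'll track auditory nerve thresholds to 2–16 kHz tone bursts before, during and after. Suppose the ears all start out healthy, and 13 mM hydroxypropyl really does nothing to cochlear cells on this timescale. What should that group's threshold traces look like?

I'm picturing what an outer hair cell goes through. First the apex is opened and the pipette sealed in. A little perilymph may escape, but once the seal holds, the cell sits in much the same fluid with its blood supply and endocochlear potential intact. Local surgical damage would mostly affect frequencies well below 2 kHz, whereas the tested regions lie further towards the base.

Then the pump starts. Could the flow itself raise thresholds? The total is 7.5 μL, against a scala tympani volume of roughly 5 μL, so the cell's bath really is replaced, from apex to base. But that is only about 8 nL per second, with an open aqueduct as the outlet. The narrow tip's pressure drop occurs within the pipette, and the cochlear pressure rise should be small. To impair hearing, it would need to displace the partition appreciably or rupture something. Slow, steady flow with pressure shared across the scalae is unlikely to do either without a blocked outlet or an air bubble.

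The arriving fluid has familiar ions, pH and osmolarity, and by assumption the cyclodextrin does nothing. Would the cell get cold while waiting? An exposed cochlea can cool despite a heating pad, nudging up the highest-frequency thresholds, but that should largely settle before baseline recording. Such a tiny flow adds almost no cooling. When the pump stops, the cell should still be amplifying normally.

So I expect essentially flat traces from 2 to 16 kHz before, during and after injection, staying within roughly 5–10 dB of baseline, perhaps with a small wobble as pumping starts or stops. There should be no sustained rise progressing from low to high frequencies. Salicylate should show that sequence, providing a useful confirmation that the injections reach the tested regions.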